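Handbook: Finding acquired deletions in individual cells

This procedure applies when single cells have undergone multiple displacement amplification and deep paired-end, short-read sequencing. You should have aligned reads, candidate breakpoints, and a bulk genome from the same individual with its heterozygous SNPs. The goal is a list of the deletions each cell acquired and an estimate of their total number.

The customary filter rejects a deletion if any read from its haplotype matches the reference. However, aligners misplace or wrongly clip some reads at real breakpoints, so expect that rule to discard about three true deletions in ten. Steps 2 and 5 matter most and belong together.

1. Recover overlooked support. Assemble a consensus of the clipped bases at each breakpoint. Accept reads matching it at over 70% identity that are clipped within 3 bp, or are unclipped but mismatch the reference. Add flanking pairs whose inserts exceed the mean by over three standard deviations.

2. Assign the deletion to the SNP allele with more support, requiring at least two supporting reads. At every linked SNP, allow at most one non-supporting read on that haplotype and no supporting read on the other. One stray read is too little to establish a chimera.

3. Reject candidates with over 40% inverted supporting pairs, which suggest chimeras. Also reject those whose internal heterozygous SNPs average over 10% minor allele fraction, since both copies appear to remain.

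4. Remove events present in bulk or lacking informative bulk coverage, because they may be inherited.

5. Calibrate every cell to control the artifacts admitted in step 2. Divide candidates with c supporting reads by positions with c phaseable reads to get T(c). Fit T(c) = k1 + E(c), where E(c) = k2·exp(−k3(c−2)) and no parameter is negative. Real events give the constant, while errors fade with support. Keep calls at or above the smallest threshold where ΣE/ΣT, summed upward, is below 0.1. Exclude cells with failed fits or no decay.

6. Scale k1 to the genome for burden, since only about a quarter of positions can be phased.

7. Compare recovery of phaseable germline heterozygous deletions with zero and one violation allowed, repeating whenever depth or chemistry changes. Evidence for kilobase events is thin, so check those for internal loss of depth and heterozygosity.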